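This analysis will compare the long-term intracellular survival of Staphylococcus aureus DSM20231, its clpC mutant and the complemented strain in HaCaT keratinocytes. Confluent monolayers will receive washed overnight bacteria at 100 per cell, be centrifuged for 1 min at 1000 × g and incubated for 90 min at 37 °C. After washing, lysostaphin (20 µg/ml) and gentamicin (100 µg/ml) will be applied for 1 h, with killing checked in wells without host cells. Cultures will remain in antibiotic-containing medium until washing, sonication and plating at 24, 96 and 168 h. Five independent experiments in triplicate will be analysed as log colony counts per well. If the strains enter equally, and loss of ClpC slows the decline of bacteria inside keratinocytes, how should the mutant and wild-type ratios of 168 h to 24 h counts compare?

Let's start with what each ratio measures. Dividing the 168 h count by the 24 h count gives us the net fraction of culturable bacteria remaining over those six days. Entry is equal by assumption, and anything that merely changes the number present at 24 h cancels out.

We should ask whether 100 bacteria per cell could kill the keratinocytes and expose their contents to the antibiotics. S. aureus can certainly do that, but washing the inoculum removes accumulated toxins, contact lasts only 90 minutes, and extracellular growth is then suppressed. Some cell loss on the first day would lower our starting count without itself changing the later ratio. To reverse the comparison, we would need either destruction severe enough to leave nothing countable, or continuing, substantially greater loss of mutant-infected cells. Nothing here points to either, and checking monolayer integrity and viability at each harvest would reveal major damage.

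We might also consider gentamicin slowly entering the cells over a week. That could steepen both declines, so the absolute rates belong to these culture conditions. However, all strains receive the same exposure, and erasing the difference would require the drug to kill the mutant preferentially or drive both counts to the detection limit. We have no particular reason to expect that.

So we expect the mutant's 168 h to 24 h ratio to be higher than the wild type's, even if both are well below one. Its change in log counts should be less negative, and the complemented strain should move back towards wild type.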